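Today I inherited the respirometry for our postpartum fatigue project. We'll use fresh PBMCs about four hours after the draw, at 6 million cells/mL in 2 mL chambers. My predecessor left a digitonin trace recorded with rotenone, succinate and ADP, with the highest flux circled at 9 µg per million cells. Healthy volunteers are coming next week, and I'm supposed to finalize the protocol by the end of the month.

It's tempting to copy the circled number, but PBMCs give a two-phase curve whose summit is an overdose. I'd probably end up with uncoupled capacity (E) beneath ADP-stimulated capacity (P). That can't be real biology, since the respiratory chain has just shown it can sustain P.

So I'll spend the volunteers' cells on full runs at 2, 3, 4, 5 and 6 µg per million, each in its own chamber and with our usual four-hour delay. Digitonin goes in with pyruvate and malate for about 15 minutes. I'll read P after ADP, glutamate and succinate, and E after gradual FCCP additions, then subtract whatever survives rotenone and antimycin A. I'll skip oligomycin and watch for excess FCCP, as either could mimic too much detergent.

What decides it? I need E/P close to 1 without sacrificing either rate. With too little digitonin, ADP won't reach every cell and P will read low. With too much, E gives way first and P follows, so the ratio alone could fool me.

This guidance comes from limited work, so I'll check that my choice holds across volunteers. If a participant later looks unusual, I'll try adjacent doses without forcing her ratio to 1.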